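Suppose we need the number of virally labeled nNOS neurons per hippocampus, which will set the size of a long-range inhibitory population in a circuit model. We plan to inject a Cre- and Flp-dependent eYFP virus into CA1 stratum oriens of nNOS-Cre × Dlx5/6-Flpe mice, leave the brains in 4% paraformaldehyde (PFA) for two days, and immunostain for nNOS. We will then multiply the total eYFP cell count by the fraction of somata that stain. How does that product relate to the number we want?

A labeled soma scores positive when the cell expresses nNOS and the stain detects it there. Let N be the eYFP count, p the fraction expressing nNOS, and d the probability of somatic detection. With negligible background, the stained fraction is

F = p × d.

The model needs N × p, but the planned calculation gives N × p × d. These agree only when d is near 1.

Fixation cannot change which cells expressed nNOS in life, so it leaves p alone. It does change d. In these neurons, expect F to be about one third after two days in 4% PFA and about three quarters after less than a day in 1%. If both signals are specific, the ratio of detection probabilities is

(1/3) ÷ (3/4) = 4/9.

For a hypothetical 1,200 labeled cells, the model would receive about 400 instead of about 900. Counting more sections cannot remove that bias, so the procedure must raise d.

1. Drop-fix in 1% PFA for less than 24 hours. This matters most. The loss may come from concentration or from duration, and this step reduces both.
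2. Stain 50 µm sections with rabbit anti-nNOS (Cayman 160870, 1:1000).
3. Count positive somata, then follow the dendrites of negative ones, because some cells stain only there. Confirm that the signal is inside the eYFP-filled cell.
4. Check background, since the derivation assumes specificity and that is unproven for the added staining. Omit the primary antibody and, ideally, stain nNOS-knockout tissue. Pyramidal cells may also stain, so they are unsuitable negatives.
5. Inject mice lacking Cre or Flpe, which should show no eYFP.

Leave cells with no signal anywhere unclassified. With clean controls, give the model N × (fraction positive in soma or dendrites after brief 1% fixation) as its lower estimate, and N as its upper limit.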